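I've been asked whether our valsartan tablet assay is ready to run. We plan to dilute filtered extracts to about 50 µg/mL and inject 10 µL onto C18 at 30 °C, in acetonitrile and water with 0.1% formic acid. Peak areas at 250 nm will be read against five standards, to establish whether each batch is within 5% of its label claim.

The additive looks like a habitual choice, which makes me pause. Where a detector depends on turning dissolved molecules into gas-phase ions, additives can change the signal greatly for one family and barely for another. Valsartan belongs to a sensitive family. On a Jet Stream electrospray source, most sartans give about tenfold more [M+H]+ with 1 mM ammonium fluoride than with formic acid, for unknown reasons, while herbicide and perfluorinated acids in negative mode move just 20–40%.

But my areas come from absorbance at 250 nm. Nothing is sprayed, so there is no ion yield to improve, and 50 µg/mL absorbs amply. I'll keep the 0.1% formic acid and run the assay as written.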